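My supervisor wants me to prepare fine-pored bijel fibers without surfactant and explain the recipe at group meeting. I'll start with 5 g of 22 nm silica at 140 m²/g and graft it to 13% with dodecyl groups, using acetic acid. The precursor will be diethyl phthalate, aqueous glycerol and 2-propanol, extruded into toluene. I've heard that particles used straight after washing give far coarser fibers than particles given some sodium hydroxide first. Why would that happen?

I can be definite about what happens. After three water washes, the dispersion remains at roughly pH 3, and the resulting pores reach about 10 µm. Adjusting it to pH 8 ahead of the alcohol takes them below a micrometer.

As for why, the best reading is that the silica becomes more negatively charged and brings that charge into the 2-propanol, though the base might also act through its sodium ions, by removing acidity or by splitting up clumps. I shouldn't look to dried-film contact angles for an answer, as they are almost flat between pH 3 and 9.

At the bench, I'll begin with the silane. The moles needed are the target fraction times mass, specific area and silanol density, divided by Avogadro's number. Taking 4 silanols/nm², my 5 g needs 0.60 mmol. I'll graft in ethanol, water and acetic acid at 70 °C and wash three times.

Next comes the step that decides the pore size. With the particles still in water, I'll add 0.1 M NaOH a little at a time until the meter shows 8. A pH of 7 would suit 17% grafting, but at my loading it leaves pores of several micrometers in the middle. Above 10, I would be dissolving the silica.

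I'll then pellet and redisperse the particles in 2-propanol twice, to 30–40 wt%. The precursor gets 16 wt% particles in 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume, and goes into toluene.

Pure hexane can destroy the fibers, so my confocal samples will go into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide and Nile Red. I'll measure from core to surface, expecting some aligned water cavities.

I'll make the batch at pH 8, and at the meeting I'll present the tenfold refinement as fact and charge as its most plausible explanation.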